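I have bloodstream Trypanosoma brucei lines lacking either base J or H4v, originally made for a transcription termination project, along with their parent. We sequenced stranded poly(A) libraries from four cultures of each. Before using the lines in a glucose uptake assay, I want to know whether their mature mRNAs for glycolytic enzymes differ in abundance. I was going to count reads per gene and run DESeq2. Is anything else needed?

Your plan is sound. Library choice becomes a problem when antisense is used to judge termination. There, poly(A) selection reveals local peaks after J loss, while rRNA depletion, with its much higher antisense background, reveals the broad rise after H4v loss, so you would make both.

You are measuring mature sense mRNAs, which are polyadenylated and well captured by your existing libraries. Count sense reads per gene, grouping near-identical tandem copies, give DESeq2 the raw counts for all genes, and compare each mutant with the parent. You need no second preparation.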